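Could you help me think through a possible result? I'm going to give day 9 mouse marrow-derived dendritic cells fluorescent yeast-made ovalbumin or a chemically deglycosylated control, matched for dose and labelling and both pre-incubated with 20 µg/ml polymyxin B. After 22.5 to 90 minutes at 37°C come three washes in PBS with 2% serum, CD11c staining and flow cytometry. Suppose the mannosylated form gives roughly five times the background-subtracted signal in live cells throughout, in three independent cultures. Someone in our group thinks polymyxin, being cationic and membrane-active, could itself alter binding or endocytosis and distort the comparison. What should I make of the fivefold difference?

Polymyxin B does more than bind endotoxin: it can associate with anionic membranes and acidic proteins. At 20 µg/ml, however, it is only about 15 µM at most, in a salt-rich medium, and mammalian membranes are far less susceptible than bacterial ones. Both preparations receive it and dead cells are excluded, so any general effect on endocytosis should largely cancel in the ratio.

To create the difference, it would have to act selectively. Yeast glycans can carry mannose phosphate, which could give polymyxin extra binding sites on the glycosylated form. Yet both proteins share an acidic backbone and the same label, and such electrostatic binding should be weak at physiological salt. Fivefold selective delivery is a lot to ask of it, whereas mannose-binding receptors on these cells readily give an effect that size.

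Chemical deglycosylation also does more than remove sugar, since it can partly unfold or aggregate protein. Dose and labelling are matched, though, and damaged albumins tend to be taken up more readily through scavenger receptors. Unless the control visibly precipitates or is lost from solution, this would more probably narrow the gap than create it.

The washes have a side effect too. If the PBS lacks calcium, it can release some ligand from surface C-type lectins, although 2% serum supplies a little calcium. Internalised protein is unaffected, and any surface loss would fall mainly on the mannosylated form. Serum proteins meanwhile reduce non-specific sticking, and CD11c staining comes after uptake is over.

The fivefold difference is best taken as real, glycan-dependent enhancement of uptake, most likely through mannose-binding receptors, and its persistence from 22.5 to 90 minutes fits that reading. Polymyxin might shift the absolute signals modestly but is unlikely to explain the ratio. Mannan competition would be the natural next step for establishing the receptor class.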